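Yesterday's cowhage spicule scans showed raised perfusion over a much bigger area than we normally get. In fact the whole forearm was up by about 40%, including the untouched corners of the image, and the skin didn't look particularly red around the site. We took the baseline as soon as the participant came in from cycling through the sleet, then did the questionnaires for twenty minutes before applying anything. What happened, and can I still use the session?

Your baseline was almost certainly taken on cold, constricted skin, and the arm warmed up during the questionnaires. That explains the rise in the untouched corners, and cowhage spicules normally cause little visible redness anyway.

You may be able to rescue the local response. If you have a frame from just before application, use that as the baseline. Otherwise, divide each frame by the mean of untouched forearm skin well away from the site, do the same for the baseline, and look for a remaining local increase. Plot the untouched skin over time as well. If it was already high and steady in the first scan after application, most of the rewarming was over, whereas a continuing climb makes the correction less trustworthy.

Skin doesn't rewarm evenly, so I would treat the corrected area as approximate, leave it out of the main perfusion analysis, and repeat the session on the other arm if you can. The itch ratings are probably usable, since the participant had twenty minutes indoors first. Record the deviation either way.

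Next time, do the questionnaires first, with the forearm uncovered, and allow 20 to 30 minutes at 22 to 24 °C, or longer in bad weather. Check skin temperature, and apply the spicules only once two scans a few minutes apart agree within about 10%.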